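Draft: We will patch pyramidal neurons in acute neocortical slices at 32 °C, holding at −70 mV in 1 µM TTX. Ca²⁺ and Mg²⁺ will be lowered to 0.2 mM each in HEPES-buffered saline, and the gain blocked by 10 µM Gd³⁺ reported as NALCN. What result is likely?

Comments: This equates drug sensitivity with one channel, yet blockers often catch other contributors to a readout. GsMTx-4, used against force-sensitive channels in clotting, also inhibits an ATP receptor, mixing their contributions.

In cultured neocortical neurons, Gd³⁺ probably also blocks an outward current evoked by low divalents. If slices behave similarly, expect a misleadingly small or even reversed response. Check for this masking as follows.

1. Measure the Gd³⁺-sensitive gain from −100 to −50 mV, without leak subtraction. Reversal well below 0 mV signals contamination.
2. If it is contaminated, confirm that gain divided by voltage plateaus near −100 mV, and scale that gain by 0.7 for rest.
3. Report a rough estimate that could be low, since hyperpolarization can reduce NALCN conductance in cell lines.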